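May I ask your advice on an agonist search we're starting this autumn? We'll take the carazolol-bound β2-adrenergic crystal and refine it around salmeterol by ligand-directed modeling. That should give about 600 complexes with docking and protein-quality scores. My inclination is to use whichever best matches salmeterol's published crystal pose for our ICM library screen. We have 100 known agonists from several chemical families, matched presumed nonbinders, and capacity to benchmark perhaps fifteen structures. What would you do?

Each of your complexes will come from letting the pocket adapt to salmeterol alone. The library screen then asks that pocket to rank quite different molecules, and a faithful salmeterol pose doesn't ensure that it can. In β2 receptors refined like this and screened with ICM, some crystal-like models do worse than the starting crystal and some differently posed ones do better. Even a flipped ligand that keeps similar contacts can belong to the winner. Other unusual poses screen almost randomly, so spend your capacity on measuring a varied set.

Normalize the docking and quality scores, combine them with equal weight, and carry forward the top 25. For each, note which residues make hydrophobic, aromatic, ionic or hydrogen-bond contacts with salmeterol. Cluster these lists by Jaccard distance, 1 − (contacts common to both / contacts in either), at a cutoff of about 0.6.

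Benchmark the top scorer from every cluster, including solitary models, and always include the carazolol crystal. Dock each compound three times and keep its best score. Spare capacity can go to the remaining members of small clusters, which sometimes beat their leaders. Look at agonist recovery overall, then family by family within the first 1%, 5% and 10% of the ranking. This procedure does better than picking by score and usually finds an improvement on the crystal.

It remains open whether it also beats your pose criterion. For β2 refined around the agonist BI-167,107, more crystal-like contacts do identify the winner. So save room for a few models that satisfy your criterion and an equal number of cluster leaders that don't. Split the agonists and nonbinders in half before looking at results. Name each group's winner using one half, and compare those two and the crystal using the other, bootstrapping the compounds to see how much the differences fluctuate.

Go with the crystal if it finishes first. Otherwise, keep your criterion on a win or a draw, and give it up for the cluster leaders if a rejected model wins beyond that fluctuation.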